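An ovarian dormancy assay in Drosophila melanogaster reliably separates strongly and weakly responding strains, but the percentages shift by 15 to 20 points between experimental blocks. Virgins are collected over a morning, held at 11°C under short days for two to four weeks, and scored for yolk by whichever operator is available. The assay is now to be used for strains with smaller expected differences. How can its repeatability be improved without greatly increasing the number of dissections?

Start by fixing time in the cold, since two to four weeks spans large changes in yolk incidence. Many females make yolk in the first two weeks, apparently resorb it by about week three, and later resume despite the cold. Always dissect on the same day, provisionally day 21. The timing may vary by strain and lab, so check it once at two, three and four weeks in a strong and a weak strain.

Tighten age at chilling too, since warm hours let yolk deposition begin. Collect within two hours of clearing density-controlled bottles and chill immediately.

Next, score blind against reference photographs, counting any egg chamber at stage 8 or later as yolky. Use one scorer, or split every strain equally between scorers. Having everyone score the same 30 images will quickly reveal disagreement.

Log temperature beside the vials and randomise their positions, because one degree matters.

Finally, spread the same dissections across three or four blocks, each containing every strain and an intermediate reference. Fit a binomial mixed model with block and vial effects, so that shared shifts largely cancel. If close strains remain unresolved, add blocks for those alone.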